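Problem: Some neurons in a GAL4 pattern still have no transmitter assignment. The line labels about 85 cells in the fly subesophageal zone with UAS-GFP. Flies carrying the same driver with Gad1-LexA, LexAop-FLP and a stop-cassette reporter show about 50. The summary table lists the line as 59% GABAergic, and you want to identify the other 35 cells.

Likely cause: There may be no such group of 35. An intersection uses a different genotype and reporter, and can label many cells outside the counted parent pattern, even when its total is smaller.

Remedy: Withdraw both the 35 and the 59%. Stain the UAS-GFP parent flies for GABA. In each animal, divide the double-positive cells by all GFP-positive cells. The GFP-positive cells lacking GABA are the ones to investigate. Meanwhile, list the two original counts separately, each with its genotype, spread and sample size.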